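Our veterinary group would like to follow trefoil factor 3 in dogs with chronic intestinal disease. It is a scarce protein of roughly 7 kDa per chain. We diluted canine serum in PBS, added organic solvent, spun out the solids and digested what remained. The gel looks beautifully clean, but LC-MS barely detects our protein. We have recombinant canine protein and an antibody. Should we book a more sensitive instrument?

Clean gels with weak target signals can arise when the target precipitates alongside albumin. Salt from PBS lowers the solvent percentage at which small proteins drop out, and a scarce protein's disappearance is invisible on a stained gel. Blot your pellet before changing instruments.

Then replace PBS with pure water. Mix 80 µL of serum, 80 µL of water and 240 µL of acetonitrile to reach 60%. Sonicate in a 20 °C bath for 10 minutes, spin for 10 minutes at 12,000 × g, and dry the supernatant under vacuum. Retreating to 50% would leave more albumin. Urea may do likewise, and the acetonitrile already causes partial unfolding.

These conditions need confirming in dogs. Using spiked serum, step from 45% to 70% by fives, tracking albumin by stain and your protein by blot in both fractions. Select the lowest setting that removes albumin and spares the target, trying extra water first if none succeeds. Determine recovery from intact protein spiked into serum versus finished supernatant.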